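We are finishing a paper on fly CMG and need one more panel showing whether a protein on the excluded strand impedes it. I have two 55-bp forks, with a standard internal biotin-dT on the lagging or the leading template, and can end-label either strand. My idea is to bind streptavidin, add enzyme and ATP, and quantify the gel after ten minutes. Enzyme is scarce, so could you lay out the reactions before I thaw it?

A quick run of that design could have you reporting that CMG is partly blocked by the protein and sometimes knocks it off, when neither is true. Decorating a short fork beforehand can sacrifice roughly half the unwinding, probably because fewer helicases load. Meanwhile, streptavidin lets go of standard biotin-dT in double-stranded DNA without any help.

Begin with the work that uses no enzyme. Label the biotinylated strand of each fork and obtain traptavidin, whose biotin release is about tenfold slower. A PEG4 spacer is the alternative. Use a gel shift to find how much protein fills the sites and how quickly, trying 5–10 minutes initially. Then chase the complexes with free biotin for 10 minutes at 30°C, and revise the attachment if they decay appreciably. Use annealed forks, because even streptavidin holds well on single strands.

On the day, the sequence matters most:

1. Let 50 nM CMG assemble on about 5 nM protein-free fork with 0.1 mM ATPγS at 37°C for two hours.
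2. Now bind excess traptavidin under your pilot conditions.
3. Start unwinding with about 2.5 mM ATP and excess free biotin, allowing 10 minutes at 30°C.
4. End the reaction with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, and load a native gel without heating.

Reserve enzyme for four controls. Omit traptavidin from one to set the baseline. Add it ahead of CMG in another, since inhibition unique to that tube suggests a loading defect, and not every fork shows one. Leave biotin out of a third, where an unchanged shifted fraction confirms that binding preceded unwinding. Use the leading-strand fork in the fourth, expecting strong inhibition.

Bypass will appear as released strand still bearing traptavidin. Before claiming that there is no pause, collect a time course with competitor added alongside ATP. If you see a delay, check by melting whether the protein stabilizes the duplex.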